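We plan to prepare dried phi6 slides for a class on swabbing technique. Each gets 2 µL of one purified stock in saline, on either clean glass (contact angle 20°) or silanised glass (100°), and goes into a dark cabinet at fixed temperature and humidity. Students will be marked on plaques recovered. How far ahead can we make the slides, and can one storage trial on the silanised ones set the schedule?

Best answer: People tend to worry about light damage in storage, which your dark cabinet rules out. I'd look instead at borrowing a shelf life from a compact spot and applying it to a broad one. The more thinly a dose is laid down, the sooner it becomes undetectable, so a storage time belongs to a particular density.

Your silanised spots will cover about 2.5 mm² and the others about 12 mm². The trial would be timing the longer-lived slides, and students given plain glass could lose marks for failing to recover phage that was already inactive.

Set the infectious units per wetted area before you set the date. Measure both footprints and, if those estimates hold, use a suspension about 4.8 times as concentrated on plain glass. Loads of 1.2 × 10⁵ and 2.5 × 10⁴ units give 10⁴ units/mm² on each. Totals and drying times will differ, so mark students against reference slides of their own type. Run the storage trial on both types at that density, and choose a lead time that leaves both comfortably countable.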